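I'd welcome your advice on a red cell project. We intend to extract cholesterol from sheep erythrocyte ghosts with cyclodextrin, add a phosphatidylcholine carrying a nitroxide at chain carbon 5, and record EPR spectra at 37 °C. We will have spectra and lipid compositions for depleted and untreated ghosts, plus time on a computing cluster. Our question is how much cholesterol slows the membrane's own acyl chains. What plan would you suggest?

First set up simulations of a labelled bilayer approximating your ghosts, with and without cholesterol at 37 °C, so that you can follow probe and host separately. Include your measured cholesterol levels too.

The probe's change may not be the lipid's. In simulated fluid DPPC, 30 mol% cholesterol strongly orders carbon 5 and barely alters that segment's effective correlation time, while a nitroxide there slows about twofold. That rests on one force field, results differ between labs, and it isn't established for real membranes, so check your mixture as follows.

1. Match the axes, since the answer depends on which you follow. Take the cross product of the two N–C bonds for the probe, and of the two C–H bonds at carbon 5 for the host.

2. For each unit axis u, compute C(t) = ⟨P2(u(0)·u(t))⟩ over molecules and time origins, where P2(x) = (3x² − 1)/2. Run longer if there is no plateau.

3. Fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Report the order S separately from the effective time, wτ1 + (1 − w)τ2.

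4. For probe and host, divide the time in the cholesterol-rich bilayer by that in the depleted one. Get uncertainties from independent runs.

5. Predict spectra from the trajectories and compare them with yours. Twelve probes followed for 100 ns each is workable, provided the line shape converges. Broadening alone won't confirm slowing, because order also contributes. To test the simulated host, first try comparing its C–H bond dynamics with NMR relaxation.

If the ratios agree within small errors, the probe tracks the host's relative change for that model at that temperature. If they differ beyond error, publish the EPR change as the probe's and don't assign it to the red cell lipids.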